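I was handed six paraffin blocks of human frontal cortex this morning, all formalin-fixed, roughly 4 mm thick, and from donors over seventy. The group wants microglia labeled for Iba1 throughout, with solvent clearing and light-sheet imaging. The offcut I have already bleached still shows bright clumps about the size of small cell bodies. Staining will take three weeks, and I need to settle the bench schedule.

Those clumps are probably lipofuscin. My habit from sections is to use copper last, but here that could cost me Iba1 signal that washing might never recover. Pigment suppression should survive three weeks, so copper goes before the antibodies.

After washing out the peroxide, I'll allow three dark hours in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5. Two hour-long PBS washes and an overnight wash follow.

Others have had uneven results, so I'll first compare treated and untreated offcuts with no-primary partners, keeping settings constant and recording background and background-subtracted signal at edge and center.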